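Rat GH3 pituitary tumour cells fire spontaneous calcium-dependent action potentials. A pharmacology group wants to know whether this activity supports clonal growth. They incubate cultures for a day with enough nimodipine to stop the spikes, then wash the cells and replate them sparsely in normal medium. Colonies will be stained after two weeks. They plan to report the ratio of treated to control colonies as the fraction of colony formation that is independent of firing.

Suppose activity equals intrinsic excitability, E, multiplied by the fraction left unblocked, u. Controls have u = 1, so their activity is E.

During treatment, u approaches zero. Cells that defend a preferred activity level respond by raising excitability to E + d.

Washing returns u towards one, but d need not disappear with the drug. The replated cells therefore start with activity near E + d, above the controls. The proposed ratio could thus measure stimulation, and exceed one precisely because firing helps growth.

To test dependence, u must stay near zero for the whole fortnight. Add an arm with nimodipine at plating and every feed, verify that spiking stays suppressed, and divide its colony count by the vehicle count. A ratio below one supports a role for activity, provided non-excitable cells are unaffected.

Whether d is positive for this drug and line needs checking, and no waiting period can be assumed to erase it. Measure phospho-CREB and calcium transients at baseline, under block and at several times after washing.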